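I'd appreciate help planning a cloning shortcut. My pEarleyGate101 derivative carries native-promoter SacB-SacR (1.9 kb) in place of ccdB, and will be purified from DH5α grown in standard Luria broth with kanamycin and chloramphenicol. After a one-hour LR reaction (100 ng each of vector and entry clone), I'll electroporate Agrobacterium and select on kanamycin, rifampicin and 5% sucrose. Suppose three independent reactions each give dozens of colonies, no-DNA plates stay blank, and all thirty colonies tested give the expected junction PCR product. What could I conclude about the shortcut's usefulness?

Your selection depends on unrecombined vector killing its host on sucrose, so the first thing to consider is whether sacB could be inactivated while the plasmid grows in DH5α. Such mutants do arise, and chloramphenicol would not remove those with a point mutation or insertion in sacB. However, ordinary Luria broth has no added sucrose, so they have little advantage and should remain rare. To spoil the shortcut, they would have to rival your LR products in number, and you would then find colonies lacking the junction. Thirty positives out of thirty argues directly against that.

Leftover entry clone is also an unlikely source of colonies, even if it carries kanamycin resistance, because the usual pUC-type origin does not replicate in Agrobacterium. Nor would it give a product spanning the insert and destination backbone. Your blank no-DNA plates show that spontaneous resistance is negligible too.

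You could conclude that the shortcut works well for this vector and insert, reproducibly giving enough recombinants directly in Agrobacterium and saving the intermediate E. coli transformation and miniprep. Thirty out of thirty puts the true positive fraction above roughly 90% at 95% confidence, so picking two or three colonies should be ample. Confirm the clone you keep, including the reading frame into the tag, as usual. Much larger inserts may give fewer colonies, and you would need a plate without sucrose only if you wanted to measure how much enrichment the counterselection provides.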